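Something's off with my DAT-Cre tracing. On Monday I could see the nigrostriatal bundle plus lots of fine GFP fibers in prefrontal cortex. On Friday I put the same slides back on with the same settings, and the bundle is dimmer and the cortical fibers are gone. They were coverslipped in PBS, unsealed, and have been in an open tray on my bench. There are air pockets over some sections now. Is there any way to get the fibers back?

Probably, yes, by staining for GFP. Drying is the likeliest cause, with bleaching from room light adding to it, and antibodies usually recognize GFP after it stops fluorescing. Thin fibers disappear first because they have the least signal to lose.

1. Put the slides in PBS in the dark now and let the coverslips slide off. Prying can tear dried tissue.
2. Wash three times for ten minutes, then reimage one section. Rehydration may restore some signal, but stain anyway if you plan to quantify.
3. Block for an hour in PBS with 5% normal serum and 0.3% Triton X-100.
4. Apply chicken anti-GFP at about 1:1000 in a humid chamber at 4°C, overnight or for 48 hours with thick sections. Try one slide first.
5. Wash, apply an Alexa Fluor 488 secondary at 1:500 for two hours, and wash again. Use 647 instead if drying has raised the green background.
6. Mount in an antifade such as ProLong Gold, let it cure, seal, and store dark at 4°C.

If the bundle stains brightly but cortex stays blank or patchy, switch to spare sections from the same brain. Those are also the better choice for density measurements, because drying damage is uneven. Keep Monday's images as a map for finding the fibers, but don't pool native and stained measurements.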